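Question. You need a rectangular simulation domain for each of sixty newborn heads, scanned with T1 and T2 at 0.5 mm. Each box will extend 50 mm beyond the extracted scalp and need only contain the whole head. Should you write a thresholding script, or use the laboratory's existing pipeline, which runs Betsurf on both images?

Model answer. The pipeline locates one edge from two sources of unequal clarity, and the poorer source can displace such a fit. This is probably why adding T2 worsens Betsurf's neonatal outer scalp, where local errors can exceed a centimetre. Thresholding the T1 gives much smaller worst cases.

To affect this choice, however, an error would have to leave part of a head outside its box. Even a surface lying 15 mm too far inward leaves 35 mm to spare, while an outward error merely enlarges the box. Both methods therefore meet the requirement.

Use the existing pipeline with both images, take the extreme scalp coordinates along each axis, and add the planned margin.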